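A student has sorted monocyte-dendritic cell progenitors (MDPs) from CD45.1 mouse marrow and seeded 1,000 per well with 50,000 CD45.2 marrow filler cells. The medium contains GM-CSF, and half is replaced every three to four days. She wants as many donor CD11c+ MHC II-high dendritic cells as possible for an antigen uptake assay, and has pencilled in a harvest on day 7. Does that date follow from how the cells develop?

Dendritic cells accumulate as progenitors complete their intermediate stages, so the starting progenitor determines when yield peaks. Granulocyte-monocyte progenitors appear to take a long route. Their mainly CD32b-positive dendritic cells peak after the second week, which calls for a three-week culture.

This student seeded MDPs, whose dendritic cells peak by about day 7. The long delay is therefore absent, and her date stands. On day 7 she should gently pipette off the floating and loosely attached cells, then sort live CD45.1+ CD11c+ MHC II-high cells for the assay.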